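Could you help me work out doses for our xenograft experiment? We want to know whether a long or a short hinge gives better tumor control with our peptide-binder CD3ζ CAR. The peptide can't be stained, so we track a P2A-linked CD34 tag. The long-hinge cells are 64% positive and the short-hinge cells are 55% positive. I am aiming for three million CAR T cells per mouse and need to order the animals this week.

Before ordering mice, blot both products and untransduced cells for cytoplasmic CD3ζ. One construct can express CD34 well yet make almost no CAR, which would masquerade as an inferior hinge. Look for a transduction-specific band above endogenous 16 kDa CD3ζ, and divide its signal by the loading control and the CD34-positive fraction. If this rough measure of total CAR is comparable, dilute to 55% with untransduced cells and inject about 5.5 million cells per mouse. If either band is nearly absent, raising the dose won't help. Sequence that construct and retest it without the marker.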